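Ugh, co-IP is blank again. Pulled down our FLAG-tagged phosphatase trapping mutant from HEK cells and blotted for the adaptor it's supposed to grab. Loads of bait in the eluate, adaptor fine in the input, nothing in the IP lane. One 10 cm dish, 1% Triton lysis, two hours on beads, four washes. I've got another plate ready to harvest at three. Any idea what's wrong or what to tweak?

Most likely the adaptor isn't phosphorylated enough to be trapped, or the complex is lost during washing. Assuming this is a tyrosine phosphatase, here's what I'd do at three:

- Treat the cells with 100 µM freshly made pervanadate for 15 to 30 minutes, then rinse well with cold PBS.
- Keep vanadate out of the lysis and wash buffers, because it competes for the trap's active site. Check your inhibitor cocktail too.
- Lyse cold in 0.5 to 1 mL of your Triton buffer with 1 mM EDTA and 5 mM iodoacetamide to disable endogenous phosphatases, then quench with 10 mM DTT.
- Bind for one to two hours, wash three times quickly in 0.1% Triton, and load half the eluate.

That suits a Cys-to-Ser trap. An Asp-to-Ala trap keeps its catalytic cysteine, which pervanadate and iodoacetamide will inactivate, so skip both and use the pathway's ligand instead. For a serine/threonine phosphatase, also use the natural stimulus.

Save some lysate to check adaptor phosphorylation by phospho-antibody or Phos-tag. If it's absent, coexpress the kinase. If it's strong and the IP is still blank, purify the trap from untreated cells and add it to treated, quenched lysate, with wild type and empty beads as controls.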